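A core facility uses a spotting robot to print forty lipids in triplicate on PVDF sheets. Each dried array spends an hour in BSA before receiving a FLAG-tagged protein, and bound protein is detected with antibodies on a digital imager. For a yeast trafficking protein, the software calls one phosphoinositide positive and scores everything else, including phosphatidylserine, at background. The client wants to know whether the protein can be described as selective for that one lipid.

**1. Do the blank positions establish selectivity?**

They do not, because the array met BSA before it met the test protein. That order can weaken some interactions and hide others entirely. One unproven explanation is that bulky blocker molecules settle over the short lipid head groups. Robotic printing and triplicates cannot help, since every spot receives the same treatment.

**2. How should the array be rerun?**

Combine blocking with binding. Dry a new array for 30–60 minutes, and immerse it directly in fresh 3% BSA in PBST (PBS with 0.1% Tween 20) already containing 1–5 µg/mL protein. Rock it overnight at 4°C. The protein can now compete for lipid from the start, while the large excess of BSA still coats the sheet. Give four 10-minute PBST washes before adding antibodies.

**3. What would make the new profile convincing?**

Evidence for the change is narrow, so process arrays both ways with identical protein incubation times and image them together. Include solvent spots, an unrelated FLAG-tagged protein and a known binding pair. Confirm any new hit by liposome sedimentation.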